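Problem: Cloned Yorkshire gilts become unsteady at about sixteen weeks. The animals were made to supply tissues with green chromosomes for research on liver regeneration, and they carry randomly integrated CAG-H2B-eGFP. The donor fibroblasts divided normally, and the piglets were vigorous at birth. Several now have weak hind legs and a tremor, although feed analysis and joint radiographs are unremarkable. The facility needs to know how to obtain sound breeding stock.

Likely cause: Suspect too much histone fusion. In pigs, CAG-driven H2B-eGFP can be followed by severe axonal degeneration at three to five months, despite normal cells and newborns. The role of dose is unproven, and no safe threshold is known.

Check: Call the veterinarian, since euthanasia may be necessary, and examine brain, spinal cord and muscle at necropsy. Suspend breeding, because offspring can be affected too.

Remedy: Rebuild the line with lower expression.

1. Cut the ACTB 3′ untranslated region with Cas9, sparing the coding sequence, stop codon and polyadenylation signal.
2. Supply a circular donor carrying an encephalomyocarditis virus internal ribosome entry site and porcine H2B-eGFP between roughly 1 kb homology arms. Include no promoter, added polyadenylation signal, drug marker or intact guide site.
3. Sort green fetal fibroblasts around day four and grow single-cell colonies.
4. Verify both junctions and a wild-type allele with primers outside the arms.
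5. Clone from evenly labeled heterozygotes. Expect about half the former brightness, which is ample.

Watch gait in founders and progeny well past five months before expanding. Keep the stock heterozygous, as homozygotes are untested.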